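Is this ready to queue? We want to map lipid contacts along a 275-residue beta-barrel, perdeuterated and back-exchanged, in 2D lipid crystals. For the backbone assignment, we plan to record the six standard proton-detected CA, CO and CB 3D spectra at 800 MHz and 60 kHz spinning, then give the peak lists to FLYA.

Best answer: Not yet, because you are sorting many pieces by a single tag. When tags coincide, pieces from different owners get mixed, and chains built from them become uncertain. Your tag is the amide peak, and your pieces are carbon shifts, which themselves often fit several neighbors. That is probably why automation may place only a quarter of a protein this long, even with sharp lines. Most of your lipid contacts would have no residue number.

Keep the six, but schedule one complete extra pair now. Record (H)CANH first, then try the longer experiments briefly. If sensitivity allows, take the 4D (H)COCANH and (H)(CO)CACONH. Otherwise take the nitrogen-linking 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. On limited evidence, either roughly doubles coverage and further spectra add little, so plan to extend the assignment by hand from there.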